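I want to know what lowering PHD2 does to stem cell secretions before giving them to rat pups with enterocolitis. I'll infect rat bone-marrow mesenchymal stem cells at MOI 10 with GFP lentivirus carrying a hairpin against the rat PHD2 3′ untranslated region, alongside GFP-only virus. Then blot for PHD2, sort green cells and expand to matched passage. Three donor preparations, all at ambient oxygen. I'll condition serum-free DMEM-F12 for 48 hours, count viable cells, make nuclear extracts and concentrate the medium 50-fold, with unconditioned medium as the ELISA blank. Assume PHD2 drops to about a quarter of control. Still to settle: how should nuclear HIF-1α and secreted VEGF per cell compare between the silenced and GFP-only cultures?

I start from the fact that PHD2 is the main enzyme marking HIF-1α for destruction at ambient oxygen. Would the remaining quarter be enough to keep it suppressed, particularly as HIF induces PHD3 and PHD2 itself? To erase the effect, that feedback would have to restore nearly all the lost hydroxylation. But PHD2 is normally limiting, its measured level already includes any rebound, and extra PHD3 depends on HIF activity staying raised. I would expect feedback to limit the rise without abolishing it.

Could the hairpin also lower PHD1 or PHD3? That would need appreciable sequence matching, and the family's similarity lies mainly in the catalytic coding region, while the 3′ untranslated regions diverge. A chance seed match is possible, but is unlikely to rival a 75% loss of the dominant enzyme.

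I also wonder whether stabilised HIF-1α will actually drive secretion, since FIH still restrains its C-terminal activation domain in air, and serum withdrawal can raise baseline VEGF. However, the N-terminal activation domain escapes FIH, and both cultures undergo the same starvation. Control output would have to be near its ceiling to hide the difference, and serum-starved mesenchymal cells generally still increase VEGF when HIF is stabilised.

So I expect both nuclear HIF-1α and secreted VEGF per viable cell to be higher in the silenced cultures. Controls should give a faint HIF-1α band and readily measurable VEGF. As rough estimates, silencing might raise nuclear HIF-1α two- to several-fold and VEGF 1.5- to 3-fold, with the same direction in all three donors despite different baselines. I would prepare the extracts quickly and cold, because HIF-1α turns over within minutes, and dilute the concentrates into the ELISA's range before converting back to total VEGF per viable cell over 48 hours.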